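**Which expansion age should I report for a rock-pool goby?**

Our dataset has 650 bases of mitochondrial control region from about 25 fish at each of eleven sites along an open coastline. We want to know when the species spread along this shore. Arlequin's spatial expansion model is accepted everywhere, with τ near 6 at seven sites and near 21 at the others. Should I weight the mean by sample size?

**Best answer:** Don't take any mean yet. Your sites may share two mismatch peaks, with τ settling on whichever is stronger in each sample. The model permits only one nonzero peak, and its test can overlook a second.

Draw the observed and expected curves together for each site, then graph the whole coast pooled. Check that both peaks also appear within sites, since pooling differentiated populations can itself generate peaks.

Next, simulate one expansion and two in a spatial coalescent program. SPLATCHE may need modifying for two: fill one grid, then seed an empty one with about 50 founders. Start from 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2, adjusted for gobies. Take the timings from your peaks and match your sampling. Compare your curves with the mean and 95% envelope of 1,000 replicates, and see whether individual replicates vary as your sites do.

Convert each supported peak using years = mode × g/(2μ × 650), with generation time g and several plausible per-site, per-generation rates μ. This approach has had little validation, and secondary contact can mimic the pattern, so map your haplotype groups and check nuclear loci.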